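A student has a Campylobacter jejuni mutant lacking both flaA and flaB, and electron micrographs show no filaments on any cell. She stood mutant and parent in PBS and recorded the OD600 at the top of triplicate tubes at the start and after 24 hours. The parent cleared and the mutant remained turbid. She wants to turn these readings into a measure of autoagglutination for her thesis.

Most people would first calculate the fraction of turbidity lost in PBS, and here that is correct.

Within the spectrophotometer's linear range, blanked OD is approximately k × c, where c is the concentration of suspended cells and k is a constant. Suppose a fraction f of the cells clumps and sinks out of the top layer. The later reading is then k × c × (1 − f). Dividing by the initial reading cancels k and c, leaving later OD / initial OD = 1 − f. Hence percent autoagglutination equals 100 × (initial OD − later OD) / initial OD.

The fraction f depends on the liquid as well as the strain. When flagella are only partly impaired, a mutant may match its parent in PBS, and a 24-hour reading in Mueller-Hinton broth with 0.002% Tween-20 may separate them. This mutant, however, has no filaments, a loss that PBS generally detects well.

She should keep her readings, calculate the percentage for each tube, and report each strain's mean and spread with the medium and time.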